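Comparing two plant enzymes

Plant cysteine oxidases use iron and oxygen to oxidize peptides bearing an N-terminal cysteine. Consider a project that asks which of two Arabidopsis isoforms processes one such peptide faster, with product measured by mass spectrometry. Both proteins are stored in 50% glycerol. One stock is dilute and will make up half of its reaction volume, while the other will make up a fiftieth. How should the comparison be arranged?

Equal protein concentrations are not enough here, because the reactions would contain 25% and 1% glycerol. A storage additive can alter catalysis. With cysteamine, the related enzyme mouse ADO is roughly twice as efficient in 25% glycerol and about seven times as efficient in 55%, which might reflect more productive substrate binding at its iron. Those factors cannot be transferred to a plant enzyme acting on a peptide, so glycerol should be presumed neither helpful nor inert.

Exchange both proteins into glycerol-free buffer. For each, measure initial product formation in triplicate at 0%, at the originally planned percentage and at 55%. Run enzyme-free blanks, and calibrate with product standards containing the corresponding amount of glycerol.

Where the rate increases by more than the replicate scatter and maximum activity is wanted, use the best level. Otherwise, add none for activation. To rank these two isoforms, choose a single final percentage, count the contribution from each stock, and assay and report both at that percentage.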